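Dear student,

When a malaria parasite's background DNA barcode dwindles in mosquitoes, it is easy to blame the sequencing. Yet the barcode marks a deletion of map2, chosen to make males sterile and assumed harmless after fertilization. Possibly that deletion hinders later development too, so the supposedly neutral background is itself losing ground.

Similarly, Legionella lacking the adaptor IcmS are used to ask which proteins need it for export. On entering stationary phase, these bacteria also destroy a core part of the export machine, so even independent proteins appear dependent. In both cases, a deletion trusted to do one job may be doing two.

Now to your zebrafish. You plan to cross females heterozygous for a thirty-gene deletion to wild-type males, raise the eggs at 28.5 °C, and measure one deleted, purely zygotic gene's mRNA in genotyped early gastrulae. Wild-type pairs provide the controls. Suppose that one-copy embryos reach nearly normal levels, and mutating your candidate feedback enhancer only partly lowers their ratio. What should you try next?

You might hunt for a second enhancer, but your deletion also has a second place to act, and whatever it does there will be booked as compensation. Halving the embryo's gene dose corresponds to removing the adaptor, while an egg made by a mother short of thirty gene copies could correspond to the damaged machine. For Drosophila snail, deficiency mothers can raise zygotic expression, probably through the egg, making partial compensation look complete and absent compensation look partial. In fish this is only a suspicion, and any shift could go either way.

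Earlier harvesting rescues the bacterial experiment, but an egg's history precedes any sample you could take. So change the parent. Cross deletion males to females of the same genotype as the controls' mothers, with the original direction alongside, for both the normal and mutant enhancer. Calculate each one-copy to two-copy ratio with a bootstrap interval. If the directions differ, report both, and judge the enhancer by the paternal deletion.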